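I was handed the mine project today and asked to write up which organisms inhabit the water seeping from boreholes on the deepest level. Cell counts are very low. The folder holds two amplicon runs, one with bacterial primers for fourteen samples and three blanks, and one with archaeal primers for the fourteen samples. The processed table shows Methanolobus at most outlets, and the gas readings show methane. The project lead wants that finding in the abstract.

The blanks never went through the archaeal primers. However clean they look in the bacterial run, they cannot clear Methanolobus. Nor can I lean on a contaminant list, since those mostly reflect bacterial surveys, while methanogens do appear in extraction blanks. The methane would make a stray sequence look just as convincing as a resident.

My first job is to find the blank extracts and sequence them with the archaeal primers, visible product or not. I will add a no-template reaction, the mine's service water and any field blanks. If the extracts are gone, reagents from the same lots will help partly.

Then I will return to the unfiltered reads and tabulate each Methanolobus variant at single-nucleotide resolution, noting counts and prevalence. For overlaps, I need the plate map, because rich samples can seed nearby blanks.

How often methanogens contaminate extractions is poorly known, so our own controls must decide. Recurrence in samples with absence from controls earns "probable resident." Without archaeal controls, I will write that the sequences fit the chemistry but contamination could not be excluded.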